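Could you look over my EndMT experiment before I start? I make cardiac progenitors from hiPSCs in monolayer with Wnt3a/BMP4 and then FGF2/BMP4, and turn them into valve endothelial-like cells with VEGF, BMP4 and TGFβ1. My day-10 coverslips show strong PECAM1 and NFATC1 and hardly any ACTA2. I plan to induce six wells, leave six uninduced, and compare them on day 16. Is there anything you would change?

I would rederive them. Cells specified with BMP4 and TGFβ1 can stain cleanly on day 10 yet turn mesenchymal uninduced by day 16, making induction look weak.

Replate day-4 progenitors on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165, adding 10 µM Y27632 for one day. Omit BMP4, TGFβ1 and FGF2. Feed every other day, keeping controls in that full VEGF dose through day 16.

Results and drift timing vary between labs, so confirm that your day-16 controls retain cobblestone shape, PECAM1 and nuclear NFATC1.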